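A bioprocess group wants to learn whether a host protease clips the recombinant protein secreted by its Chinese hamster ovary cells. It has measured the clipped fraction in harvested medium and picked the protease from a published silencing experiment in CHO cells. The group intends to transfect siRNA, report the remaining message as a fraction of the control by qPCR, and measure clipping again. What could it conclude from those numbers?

Nothing here measures how much protease message the cells start with. To see why that matters, consider how the numbers are made.

PCR roughly doubles its product each cycle, so starting template is proportional to 2^−Ct. Abundance relative to the modest housekeeping gene Tbp is therefore A = 2^−(Ct target − Ct Tbp). Reported knockdown is A(treated) / A(control). Shrink both a thousandfold and the ratio is unchanged, so fluctuations near background can resemble silencing.

We therefore need a measure that preserves abundance. Sequencing samples the RNA pool, giving each gene a share: parts per million = 1,000,000 × gene value / protein-coding total. Units treat gene length differently, so compare orders of magnitude. Shallow sampling also produces zeros, so require good Tbp detection. Use controls from several unrelated CHO studies, since these were not selected for this protease.

The decision follows. Shares consistently below about one part per million suggest there is nothing to silence, so reconsider the line or candidate. Because stocks differ, clear expression in the group's own production cultures overrides that verdict and is the condition for starting.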